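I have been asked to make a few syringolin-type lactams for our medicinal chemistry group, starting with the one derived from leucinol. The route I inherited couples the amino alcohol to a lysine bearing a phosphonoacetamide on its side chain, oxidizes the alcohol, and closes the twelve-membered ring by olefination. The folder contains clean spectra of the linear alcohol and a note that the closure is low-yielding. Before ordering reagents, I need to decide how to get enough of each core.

Both backbone amides in this precursor are secondary, so the chain probably prefers to lie extended. A removable 2,4-dimethoxybenzyl (Dmb) group should help, but which nitrogen gets it? My instinct says the central amide. Yet that nitrogen is attached to the aldehyde's α-carbon, and Dmb there can stop closure entirely, probably by obstructing attack. It belongs on the lysine ε-nitrogen.

That means starting over, because it must precede the phosphonoacetyl group. I will treat Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight. Then I will acylate with diethylphosphonoacetyl imidazolide, couple leucinol using PyAOP and DIPEA, and oxidize with Dess–Martin periodinane.

The crude aldehyde goes over two hours into Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, ending near 5 mM, and stirs overnight. Four hours in 9:1 TFA/thioanisole at 50 °C will remove Dmb and Cbz.

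Direct evidence on placement is narrow, so I will confirm monomer mass and a vinyl coupling near 15 Hz before making the other cores.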